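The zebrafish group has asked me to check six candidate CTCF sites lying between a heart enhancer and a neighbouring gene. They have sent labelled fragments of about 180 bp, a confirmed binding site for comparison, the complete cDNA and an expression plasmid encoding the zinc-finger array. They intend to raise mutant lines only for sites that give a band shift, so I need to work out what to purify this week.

Most people would purify just the array, since it reads the motif and should be easy to handle, but that assumes it binds everything the whole protein does. For Drosophila CTCF the assumption can fail, and genuine sites go undetected. I do not know whether fish CTCF behaves that way, and the fly evidence is too narrow to say. Since a blank lane would cancel a mutant line, I should find out directly.

I will make a GST fusion from the complete cDNA too. The fly equivalent comes out of bacteria active, which makes this worth trying. Once I have confirmed that both preparations are intact, I will titrate them side by side. Equal weights would give me extra molecules of the array, so I will divide nanograms by kDa and match picomoles.

Provided GST alone and an unrelated probe show nothing, a shift with only the complete protein counts. Rejecting a candidate requires that protein to leave it unmoved across a series that shifts their confirmed site. Until then, array-only failures stay marked as unresolved.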